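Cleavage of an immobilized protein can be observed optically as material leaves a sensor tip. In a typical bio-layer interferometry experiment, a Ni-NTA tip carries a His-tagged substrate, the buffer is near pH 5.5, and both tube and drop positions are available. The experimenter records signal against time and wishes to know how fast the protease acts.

Such traces arise from any protein leaving the tip, whether cut or intact. Acid loosens His-tag binding, so substrate leaches into a 250 µL tube and mimics digestion. In a 4 µL drop, net loss essentially stops, probably through rebinding. Therefore, wash the loaded tip for 60 seconds in a tube, then for 30 seconds in a fresh drop, and replace that drop with protease. Expect a level baseline, and take the initial rate as −Δsignal/Δtime, less any drop blank. Evidence is limited, so verify flatness with your own buffer alone.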